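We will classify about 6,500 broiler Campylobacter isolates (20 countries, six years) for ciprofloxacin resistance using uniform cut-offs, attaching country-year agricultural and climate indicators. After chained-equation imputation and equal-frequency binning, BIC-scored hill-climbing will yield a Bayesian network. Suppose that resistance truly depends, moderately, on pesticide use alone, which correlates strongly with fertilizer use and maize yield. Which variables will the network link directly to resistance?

Your main concern is whether sampling noise could let a correlated indicator displace pesticide use. As a rough illustration, take three bins with resistance of 40%, 50% and 60%. Across 6,500 isolates, pesticide gains about 90 log-likelihood units against a BIC penalty of about 9. A proxy correlated at 0.8 after binning gains about 55 to 60. That gap of roughly 30 compares with sampling noise of about 8, so a swap is unlikely unless the binned variables are nearly identical. There are at most 120 country-years, but under your supposition they carry no additional effect on resistance, so each isolate still contributes information.

Binning also leaves some pesticide variation unexplained, which fertilizer or yield could pick up. However, a second three-level parent costs about 26 units, while the leftover signal is roughly 20 and a proxy would recover only part of it. A much stronger effect or heavy imputation of pesticide values would be needed to change that.

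You should expect pesticide use to be the only direct link to resistance, with fertilizer use and maize yield connected indirectly through it. The arrow may point either way, because BIC cannot distinguish equivalent orientations.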